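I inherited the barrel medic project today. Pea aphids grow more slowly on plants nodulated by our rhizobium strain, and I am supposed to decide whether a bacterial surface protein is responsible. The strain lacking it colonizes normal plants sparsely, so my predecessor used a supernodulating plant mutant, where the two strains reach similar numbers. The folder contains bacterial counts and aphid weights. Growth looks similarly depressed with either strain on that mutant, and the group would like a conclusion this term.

Weights like these arise from two things: how much sap an aphid takes in, and how well it grows on that sap. Deterrence lowers the first and toxicity lowers the second. A mutation that changes nodulation could also change which one operates, so I cannot treat similar weights as proof that the host is a fair substitute or that the protein does nothing.

I need six groups, with mock, parent strain and deletion strain on each plant genotype, and fresh bacterial counts. The parent strain on normal plants defines what I am trying to explain.

I will weigh at least 24 day-old nymphs per group before and after five days, using (ln final weight − ln initial weight)/days. Then all of them, mocks included, go onto healthy, uninoculated wild-type plants for another interval. I will judge recovery by growth rate against transferred mocks from the same genotype.

About 15 separate adults per group will provide 12-hour electrical penetration graphs. I will compare phloem ingestion with matching mocks over the whole recording and in each half, to catch late effects.

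Less feeding plus recovery points to deterrence. Normal or extra feeding without recovery points to toxicity. Other combinations stay open, including recovery in aphids that fed well.

Then comes the comparison that matters most. If the deletion strain at restored numbers reproduces the normal mechanism, the protein is not a necessary trigger, though it may aid colonization. If the parent strain produces another mechanism only on mutant plants, I have found a latent activity.

Afterwards I should measure any candidate deterrent and see whether plants unable to synthesize it lose resistance. I should also test plants expressing candidate proteins alone and paired, including any overlapping product truncated by the deletion, because one can mask another.

I am borrowing this logic from a single plant virus system. Nodulation also changes nutrition, so any claim of toxicity here must stay provisional.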